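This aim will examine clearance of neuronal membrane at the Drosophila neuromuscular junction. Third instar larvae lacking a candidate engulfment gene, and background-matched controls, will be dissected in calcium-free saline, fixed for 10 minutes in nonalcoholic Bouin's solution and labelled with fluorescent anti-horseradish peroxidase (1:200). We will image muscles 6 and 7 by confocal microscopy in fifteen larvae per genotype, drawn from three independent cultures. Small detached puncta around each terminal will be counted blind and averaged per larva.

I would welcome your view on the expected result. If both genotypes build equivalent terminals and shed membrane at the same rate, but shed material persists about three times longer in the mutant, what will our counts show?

Let's write down what a snapshot measures: the number of puncta is approximately the shedding rate multiplied by how long each remains visible. Now imagine that we find little difference, despite matched backgrounds and normal-looking terminals. What could have happened to both groups without our noticing?

One possibility is that we made puncta ourselves by tearing membrane during dissection or staining. Equivalent terminals should suffer equivalent damage, which adds the same background to both counts and compresses the ratio. If artificial puncta were as numerous as real control puncta, threefold would become twofold. At a fifth of the real control count, we would still get about 2.7-fold. To hide the effect, damage would have to outnumber natural debris severalfold. Here, calcium-free saline limits contraction and transmitter release, Bouin's fixes rapidly, and the boutons sit embedded in muscle folds and are fixed before staining. In intact fillets, that much damage is unlikely.

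The other possibility is that debris hasn't had time to accumulate. If it normally lasted for days, tripling its lifetime could not triple the count within larval life. But glia and muscle normally clear this material efficiently, leaving little around control terminals, which suggests turnover that is short relative to larval development. Continued growth of the terminal may trim the ratio somewhat, because older debris came from a smaller arbor, but it should not erase the difference.

We should therefore see clearly more detached anti-HRP puncta in the mutant, approaching three times the control count per terminal, around otherwise similar arbors. Under your assumption of equal shedding, that increase is a fair reflection of slower clearance, and the plan can go ahead as described.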